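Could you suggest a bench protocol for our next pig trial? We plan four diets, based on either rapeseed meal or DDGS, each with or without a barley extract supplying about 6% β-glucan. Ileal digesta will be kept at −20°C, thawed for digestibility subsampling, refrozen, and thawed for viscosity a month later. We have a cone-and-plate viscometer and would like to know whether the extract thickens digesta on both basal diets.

Plan on reading every supernatant twice, before and after heating. With your diets and storage, a simple thaw-and-read assay puts the extract at or just above its control. After heating, it is several times to nearly a hundred times as viscous as the heated control. The first reading alone could lead you to dismiss the extract wrongly.

1. Thaw all four diets' samples in the same way.
2. Centrifuge at 12,000 × g for 10 minutes and collect the supernatant.
3. Measure it at 20°C and 129 s⁻¹.
4. Heat it in a capped tube at 80°C for 10 minutes. Include every control, since their viscosity roughly doubles as well.
5. Cool to 20°C and measure at the same shear rate.
6. Compare heated extract with heated control separately for rapeseed meal and DDGS. Expect a difference on both, roughly ten times larger with DDGS.
7. Tabulate the unheated values beside the heated ones.

It isn't established which value is closer to conditions in the pig. Freezing may make β-glucan insoluble until heat redissolves it, but heat could also create viscosity that was never there. On collection day, therefore, split a few extract and control samples. Measure one portion immediately and put the other through your full storage routine, reading each before and after heating. Let a stored reading stand for gut viscosity only if it matches the fresh, unheated one. Don't count on refrigeration or a single thaw to spare you this check.

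In the paper, attribute the response to the barley extract. Such an extract is only about a quarter β-glucan, and its starch and other polysaccharides may contribute. Book the water bath alongside the viscometer, and report both readings for all four diets.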